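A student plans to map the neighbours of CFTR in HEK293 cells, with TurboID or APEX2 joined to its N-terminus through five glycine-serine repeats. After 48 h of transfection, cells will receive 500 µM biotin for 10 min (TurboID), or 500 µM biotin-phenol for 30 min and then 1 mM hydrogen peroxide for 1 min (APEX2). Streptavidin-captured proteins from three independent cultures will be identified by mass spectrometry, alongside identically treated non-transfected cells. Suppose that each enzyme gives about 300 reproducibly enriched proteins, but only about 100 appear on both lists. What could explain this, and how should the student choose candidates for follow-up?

The two enzymes sample a neighbourhood differently. TurboID releases biotinyl-AMP, which reacts with accessible lysines, whereas APEX2 makes short-lived radicals that mainly attack exposed tyrosines. APEX2 records one minute under oxidative stress, while TurboID records ten minutes plus some earlier labelling from biotin available during expression. Detection limits and significance cutoffs separate the lists further, so sharing 100 of about 500 distinct proteins is unsurprising.

If follow-up failed despite clean controls, one possible cause would be that the fusions had damaged CFTR, so that both reported the surroundings of a defective channel. However, CFTR generally tolerates N-terminal fusions of this size, and the flexible linker helps. To explain the disagreement, one fusion would have to be much more impaired than the other, which is unlikely. Comparable mature band C on a blot and a halide flux response would address this.

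A likelier source of false leads is the comparison itself. Non-transfected cells account for endogenous biotinylation and bead binding, but contain no labelling enzyme. Any abundant protein that encounters the overexpressed fusion can therefore appear reproducibly enriched. Ribosomal proteins, chaperones and cytoskeletal proteins will probably feature on both lists, so agreement alone does not establish specificity for CFTR.

The limited overlap is best read as complementary sampling by two chemistries, with some bystanders in each list. The student should start with the shared 100, ranked by enrichment and with common background proteins downgraded, ideally using each enzyme fused to an unrelated membrane protein of similar location and expression. Strong hits unique to one enzyme should remain eligible, particularly where exposed lysines, tyrosines or a near miss at the cutoff explain their absence from the other list. A few from each group should then be tested by proximity ligation or co-immunoprecipitation, and by the effect of knockdown on CFTR maturation or activity.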